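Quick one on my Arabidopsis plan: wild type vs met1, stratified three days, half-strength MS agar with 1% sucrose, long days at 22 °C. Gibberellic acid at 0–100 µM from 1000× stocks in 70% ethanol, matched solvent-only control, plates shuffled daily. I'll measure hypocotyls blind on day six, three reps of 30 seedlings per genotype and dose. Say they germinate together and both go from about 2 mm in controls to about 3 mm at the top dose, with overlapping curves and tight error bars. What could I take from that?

Gibberellin lengthens hypocotyls by triggering the breakdown of DELLA proteins, which otherwise restrain cell expansion. Light-grown seedlings are short and have room to respond, so your assay shows how well each genotype turns added hormone into growth. The met1 mutant has lost much of its CG methylation, so you are asking whether that response depends on normal MET1 function.

The hormone arrives in ethanol, which can affect seedling growth, so it's worth working out how much they get. A 1000-fold dilution of 70% leaves 0.07%, or roughly 12 mM, which is an ordinary vehicle level. With a separate 1000× stock for each dose and a matched control, every plate gets the same amount. To mislead you, it would have to hide a real genotype difference so neatly that both the baselines and the whole curves coincided. That isn't a realistic prospect at this level, and the rise with dose can't come from something held constant.

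So I'd take the result at face value. Gibberellic acid increases hypocotyl length by about 1 mm, or 50%, in both genotypes, and met1 responds like wild type over the range tested. Germinating together means you are comparing seedlings of the same age, and the equal baselines mean the answer is the same in absolute or relative terms. The response also shows that the hormone was active, so the agreement isn't simply a failed treatment.

For the write-up, use the three replicates as your independent units, fit genotype, dose and their interaction, and give the difference in response with its confidence interval. With tight errors, that should exclude any substantial change in sensitivity or in growth at the top dose. You could then say that normal MET1 function is not required for gibberellin-induced hypocotyl elongation in light-grown seedlings under these conditions.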